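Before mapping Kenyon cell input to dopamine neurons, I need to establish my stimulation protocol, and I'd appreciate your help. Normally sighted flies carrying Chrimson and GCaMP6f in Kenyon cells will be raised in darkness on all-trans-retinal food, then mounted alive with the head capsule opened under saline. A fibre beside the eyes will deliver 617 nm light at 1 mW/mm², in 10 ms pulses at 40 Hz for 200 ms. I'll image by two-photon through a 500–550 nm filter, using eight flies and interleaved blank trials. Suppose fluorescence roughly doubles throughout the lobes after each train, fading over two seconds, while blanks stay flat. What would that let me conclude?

My first thought is that these flies can see the stimulus. Their photoreceptors are only weakly sensitive at 617 nm, but 1 mW/mm² beside the eyes is bright enough to excite them, and blank trials don't control for that. Could vision explain the result, though? Direct visual input reaches a small minority of Kenyon cells, mainly the dorsal gamma and posterior alpha/beta populations, and sensory responses are generally sparse. I would expect a modest or localised signal, far short of doubling throughout the lobes.

Next I consider light reaching the detector. The 500–550 nm filter should reject nearly all of it, and any leak would stop with the pulses. A signal fading over two seconds afterwards fits calcium clearance and indicator kinetics, so I would simply discard frames overlapping the train.

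The imaging laser could also excite Chrimson a little. However, it scans during the flat blanks too, so it might shift the baseline but cannot explain a response locked to the train.

I would conclude that the protocol drives strong, widespread, transient Kenyon cell calcium responses, very probably through Chrimson, and is suitable for starting the mapping. It wouldn't show that every cell responds or follows each pulse at 40 Hz. When you move to dopamine neurons, I would include flies lacking Chrimson, because those neurons can respond to a visible flash independently of Kenyon cell stimulation.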